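A mouse chromosome tip, cut out for sizing on a gel, can carry ten or more kilobases of neighbouring DNA, because the cutting enzyme finds no nearer site. Call the whole fragment a telomere, and a short telomere looks long.

Microbiologists risk a similar mistake when they gauge bacterial polysaccharide by how much Congo red leaves the culture liquid. The antibiotic gentamicin also pulls the dye out of solution, and the bacteria get the credit. In both cases, a measurement includes more than its name admits.

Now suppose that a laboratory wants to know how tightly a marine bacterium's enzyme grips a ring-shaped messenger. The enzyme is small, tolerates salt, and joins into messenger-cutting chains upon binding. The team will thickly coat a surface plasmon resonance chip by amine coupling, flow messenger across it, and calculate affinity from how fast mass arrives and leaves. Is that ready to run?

Departing mass is the inclusive measurement here. Letting go is what the team wants to time, but neighbouring enzymes may link up and cut the messenger. Escaping scraps would swell the reading as flanking DNA and precipitated dye do, making a firm grip seem feeble. This probably happens with one ring nuclease, whose assembly brings no evident strengthening in return, so the marine enzyme warrants a check.

The team should first give its molecules more room. That means about six coatings, made by repeatedly halving the protein concentration from 1 µM, each tested with the messenger and with an uncuttable mimic. Cutting should reveal itself as affinity that improves on sparser coatings for the real messenger alone. The value to publish is the one at which further thinning changes nothing and the mimic agrees.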